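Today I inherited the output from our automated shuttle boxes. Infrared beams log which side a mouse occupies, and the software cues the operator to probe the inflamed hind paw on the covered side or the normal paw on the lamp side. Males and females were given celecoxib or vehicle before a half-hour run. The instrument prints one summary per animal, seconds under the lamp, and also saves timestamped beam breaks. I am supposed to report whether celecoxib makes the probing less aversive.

I need the raw beam breaks. The printed summary blends a mouse's initial taste for light with whatever it learned, so an animal that sits at one level throughout can match one that starts low and climbs. Males could be learning while females are not, and the printout would never tell me.

First I will rebuild occupancy as percent time under the lamp in six blocks of five minutes. I will keep the blocks separate, because running totals are strongly autocorrelated. Each mouse gets a plotted line, grouped by sex and treatment, and a score equal to block six minus block one.

Then comes the decision everything rests on. Taking only vehicle animals, one sex at a time, do they favor the covered side overall and move progressively out of it? I want the mean score, its confidence interval and the count of mice that rise. Without that movement, celecoxib has no measurable avoidance to relieve. Folding in an equally large group with no effect would cost me about half the estimate.

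If a sex fails, I will show its curves and write that the drug effect is inconclusive there. I will not write that those animals hurt less or resist celecoxib. Pooling requires two passes and similar behavior.

I will also fit a mixed model with treatment, sex, block and all interactions, with repeated measures on mouse. A sex-by-block interaction would argue against pooling, although small groups can easily miss one.

Wherever the controls pass, I will estimate the drug-minus-vehicle score and its interval. The beams give me crossings for a sedation check, bearing in mind that crossings can follow light time. I will request withdrawal thresholds as well, since reduced avoidance could be sensory.

The evidence for failure in females is slim and may not carry over to inflammation or these boxes. Our own vehicle curves will have to answer that.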